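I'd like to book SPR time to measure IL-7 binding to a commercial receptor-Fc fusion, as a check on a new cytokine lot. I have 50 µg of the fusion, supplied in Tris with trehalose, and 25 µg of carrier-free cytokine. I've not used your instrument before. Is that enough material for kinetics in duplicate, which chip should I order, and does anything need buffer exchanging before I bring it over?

Yes, that is plenty for duplicate kinetics. Order a Protein A chip and capture the fusion through its Fc, assuming it is the usual human IgG1. Nothing needs buffer exchanging, because Tris and trehalose do not interfere with capture. Confirm the chip format when you book, as it depends on the instrument model.

Use HBS-EP+ as running buffer at 25 °C. Dilute the fusion to 1 to 2 µg/mL and capture about 200 to 300 RU, which should give a maximum IL-7 response of a few tens of RU. Leave one flow cell without receptor as the reference. The whole experiment should use under 10 µg of fusion.

If the IL-7 is lyophilised, reconstitute it as the supplier directs, typically to 100 µg/mL, or about 5.7 µM. Start with five threefold dilutions from 300 nM in running buffer, using low-binding tubes because carrier-free cytokine is easily lost to plastic. Duplicates will take roughly 5 µg. Inject at 30 to 50 µL/min for two to three minutes and allow ten minutes for dissociation. Regenerate with 10 mM glycine at pH 1.5 for 30 seconds and recapture each cycle. Include three start-up cycles and buffer blanks for double referencing.

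A CM5 chip with an anti-Fc antibody is the alternative if your Fc binds Protein A poorly or the baseline drifts. Only direct amine coupling of the fusion would require removing the Tris.

Expect nanomolar affinity, much weaker than on cells, where the common gamma chain contributes. IL-7 binding can also be biphasic, so an imperfect 1:1 fit does not mean a bad lot. If you have any of the previous lot, bring it, since overlaying the two is more informative than comparing with a published KD. Book a full day for your first visit and bring both datasheets.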